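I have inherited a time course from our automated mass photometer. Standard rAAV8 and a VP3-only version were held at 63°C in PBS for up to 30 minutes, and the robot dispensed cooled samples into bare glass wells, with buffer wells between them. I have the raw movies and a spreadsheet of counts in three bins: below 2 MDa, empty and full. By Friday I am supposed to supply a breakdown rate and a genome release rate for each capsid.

Normally I would subtract time zero and fit the smallest bin, but that assumes a constant background. Here the background probably comes from capsids bouncing on and off the glass. As standard capsids heat up they become sticky, so it should shrink along my time axis. VP3-only capsids go on bouncing, and I could wrongly call them fragile. The buffer wells won't rescue me, since they have no capsids to bounce.

So my first job is to export everything again with negative masses included and plot each well, including both zero-minute controls. Using capsid windows mirrored around zero, I'll get U = unbinding/(binding + unbinding). About a half means reversible contact, and almost zero means stuck. I'll overlay U with the 0 to 2 MDa and −2 to 0 MDa counts. If the three curves move together, I won't fit a breakdown rate to that bin. I can't trust positive minus negative as a fix, either. The mechanism is only inferred, so I need outside evidence.

That means booking sedimentation velocity at 230 and 260 nm for these samples. If there is nothing slower than capsids, I'll label the bin background. If the run can't happen by Friday, I'll label it unassigned.

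Some DNA may really escape. I'll split each time point for measurement with and without nuclease, watching for a genome-sized peak that vanishes and for apparently full capsids that lose tethered DNA.

For empty/(empty + full), I need repeat readings of an independently verified full-only stock, with my cutoff at its mean plus three standard deviations. Even a convincing rise could mean that full capsids disappear faster. A release rate must wait for verified empty-free input, or for counts against a pBR322 spike on APTES glass. I'll also check how much absorbance a slow spin removes, because big aggregates could be missing from every bin.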